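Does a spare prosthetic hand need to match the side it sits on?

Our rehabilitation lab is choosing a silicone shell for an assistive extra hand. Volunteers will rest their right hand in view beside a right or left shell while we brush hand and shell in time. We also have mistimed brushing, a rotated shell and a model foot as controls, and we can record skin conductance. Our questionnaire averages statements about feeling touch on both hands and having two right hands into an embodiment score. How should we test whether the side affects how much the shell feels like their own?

The detail that matters is that the real hand stays in view. In that arrangement, people can feel synchronous brushing on both hands about as strongly with a wrong-sided artificial hand as with a matching one, even though ownership drops. Your average would mix an item that responds to side with one that may barely move. That can cost about half your power and make the shells look interchangeable.

1. Keep four separate scores: owning the shell, owning two hands, duplicated touch and disowning the real hand. Include "The shell felt like my hand", because people could reject "two right hands" on wording alone.

2. Write down predictions for each score under each control. For the left shell, expect lower ownership with little change in touch. High touch ratings there show neither ownership nor a failed control.

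3. Make ownership alone the primary outcome for side. Calculate each volunteer's right-shell minus left-shell difference, D, and run the paired test, t = mean(D)/(SD(D)/√n). Keep touch secondary.

4. To claim that side affects ownership more than touch, subtract each person's touch difference from D and test the result against zero. Calling touch unchanged requires an equivalence test with bounds chosen beforehand.

5. Power for side, which is likely to be your subtlest comparison. A standardized paired effect, dz, of around 0.6 needs about 25 people for 80% power. Refine that with pilot data, using dz = t/√n.

6. Check ownership independently by comparing skin conductance responses when each shell is threatened. Allow roughly 50 people for this smaller effect.

7. Compare ratings of touch on both hands at once with ratings of touch alternating between them, and confirm that the real hand still feels owned.

Evidence that duplicated touch survives a side mismatch is thin, so check both differences in a pilot with your shells.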